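An auditory physiologist would naturally expect a brain that follows a pulsing tone to respond at the tone's strongest frequency. Some healthy people, however, register only at one of its two weaker side frequencies, perhaps through encoding differences or noise. Testing the strongest alone makes them seem unresponsive.

A microbiologist might similarly expect every real stretch of a bacterial genome to be read at least five times, and let software delete the rest. In shallow data, many fall short, and distinct isolates look alike. In each instance an expectation has become a condition of acceptance, and the missing evidence lies among the exclusions.

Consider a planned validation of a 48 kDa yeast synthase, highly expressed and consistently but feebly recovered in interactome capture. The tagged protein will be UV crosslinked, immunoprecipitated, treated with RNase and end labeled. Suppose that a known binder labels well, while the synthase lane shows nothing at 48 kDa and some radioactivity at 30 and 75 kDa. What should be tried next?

Calling this a failure assumes that all true signal occupies the standard position, an assumption that selectively removes exceptions. The main band corresponds to the strongest frequency, and the outlying bands to the side frequencies or deleted sequences. Either might be a minor RNA-binding form of the synthase, and ignoring them could cost a valid hit. This pattern is not known to be common, and unlike a side frequency, its position cannot be calculated beforehand.

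The next step is therefore to probe the existing membrane for the tag, exposing until minor species show. Seek coincident bands whose label requires UV and which are absent from untagged cells. Quantify each against its own unsaturated tag signal. Unmatched label may still be a partner's, and the 48 kDa form may still bind RNA that labels badly.

A match needs one further test, above all at 30 kDa, because presence without UV does not date a species to before lysis. Incubate the lysate, vary protease inhibitors or move the tag to the other end, and describe a subpopulation only once cleavage is excluded.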